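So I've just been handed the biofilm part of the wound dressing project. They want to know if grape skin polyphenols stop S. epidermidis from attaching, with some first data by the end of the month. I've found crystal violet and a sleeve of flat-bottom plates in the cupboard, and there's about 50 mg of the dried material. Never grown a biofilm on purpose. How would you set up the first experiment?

I'd run a crystal violet assay with the extract present from the start. Use sterile, tissue culture treated plates and a known biofilm former, such as ATCC 35984.

Dissolve 10 mg at 100 mg/mL in DMSO. Dilute an overnight culture 1:100 in tryptic soy broth with 1% glucose, and test twofold dilutions from 1,000 to 16 µg/mL in triplicate 200 µL wells, all at 1% DMSO. Include solvent controls and cell-free extract blanks, because polyphenols can bind plastic and stain.

Incubate without shaking at 37 °C, one plate for 2 hours (attachment) and another for 24 (biofilm). Read OD600 to spot simple growth inhibition.

Rinse gently three times with PBS, dry, and stain with 0.1% crystal violet for 15 minutes. Rinse, dissolve in 30% acetic acid and read at 570 nm. Repeat on three days.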